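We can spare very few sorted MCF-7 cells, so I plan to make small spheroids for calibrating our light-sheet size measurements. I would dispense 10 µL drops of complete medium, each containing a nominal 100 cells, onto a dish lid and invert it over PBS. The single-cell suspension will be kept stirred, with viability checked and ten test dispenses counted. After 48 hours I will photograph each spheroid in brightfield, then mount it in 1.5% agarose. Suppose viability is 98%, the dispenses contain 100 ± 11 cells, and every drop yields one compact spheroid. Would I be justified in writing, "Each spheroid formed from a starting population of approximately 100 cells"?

Hanging drops are usually larger and hold more cells, so I need to see what changes at 10 µL and 100 cells.

Sampling noise matters more at low numbers. Random dispensing at a mean of 100 gives a standard deviation of 10, so the observed 11, read as a standard deviation, is about as good as this method allows. Ten dispenses put the mean within roughly eight cells of 100, and I would expect most drops to hold about 80 to 120. That fits "approximately". Settling could shift the count during plating, but the suspension is stirred, and 98% viability costs only about two cells per drop.

Smaller drops are more vulnerable to evaporation. The PBS reservoir limits that, and losing water cannot alter how many cells went in. It could hinder aggregation, as could having so few cells, but every drop yields a compact spheroid. Having just one per drop also means the starting population was not divided among several spheroids.

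Some cells may fail to join, and others will divide or die over 48 hours. That would matter if the sentence gave the number of cells in the finished spheroid, or if the calibration inferred size from cell number. But the sentence states only the starting population, and each spheroid has its own brightfield image for comparing size. Any distortion from mounting in agarose comes later and has no bearing on what was seeded.

The claim therefore matches what was counted. On those results, I would write "Each spheroid formed from a starting population of approximately 100 cells" and go ahead as planned.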